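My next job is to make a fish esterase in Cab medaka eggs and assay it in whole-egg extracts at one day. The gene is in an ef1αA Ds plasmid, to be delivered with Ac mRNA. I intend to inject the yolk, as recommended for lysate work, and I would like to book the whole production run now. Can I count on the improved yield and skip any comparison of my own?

No, because the advantage I'm counting on belongs to luciferase-EGFP. That reporter gives roughly three and a half times the activity from the yolk that it gives from the usual cytoplasmic injection. Medaka 5′-nucleotidases fused to it can also be made in active form in the yolk, but that sets no figure for my esterase. Even a promoter change matters, since a β-actin plasmid gains nothing.

The yolk is still my first choice, and checking takes only a few clutches. I'll split each three ways at the one-cell stage. One share gets 2–4 nL in the yolk, at 10 ng/µL plasmid and 100 ng/µL Ac mRNA. Another gets the same volume of that mixture in the cytoplasm. The third stays uninjected to reveal the eggs' own esterase activity.

After a day at 28°C, I'll lyse the eggs whole and compare activity above background per egg injected. That denominator charges the yolk for its somewhat lower survival. I'll book production with whichever site wins across the clutches.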